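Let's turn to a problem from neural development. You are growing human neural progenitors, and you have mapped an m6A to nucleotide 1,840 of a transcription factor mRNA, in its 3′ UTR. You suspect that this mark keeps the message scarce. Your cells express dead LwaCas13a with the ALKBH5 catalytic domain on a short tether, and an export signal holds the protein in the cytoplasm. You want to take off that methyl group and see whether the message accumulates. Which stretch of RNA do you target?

Put the spacer right over nucleotide 1,840. Take 1,826 through 1,853, make sure that stretch is unique, and write its reverse complement. Some of you will object that ALKBH5 likes its substrate single-stranded. It does, but this particular fusion works with the base covered, and stepping even three nucleotides clear can leave you with no editing. So please don't borrow a spacing from another Cas13 editor. We have only limited evidence on exactly where activity stops, which is why you should try a couple of overlapping windows, with a neighbouring guide as your probable negative.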